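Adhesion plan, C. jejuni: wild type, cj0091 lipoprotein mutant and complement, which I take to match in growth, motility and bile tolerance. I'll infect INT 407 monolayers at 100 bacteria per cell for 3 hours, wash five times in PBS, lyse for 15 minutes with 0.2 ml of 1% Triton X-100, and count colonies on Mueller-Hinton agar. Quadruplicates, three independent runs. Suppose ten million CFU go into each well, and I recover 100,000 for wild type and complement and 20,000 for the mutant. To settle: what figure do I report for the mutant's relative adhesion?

I'll start with the arithmetic. Recovering 100,000 CFU from ten million is 1% of the inoculum for wild type and complement, while 20,000 is 0.2% for the mutant. That ratio represents adhesion provided the strains survive the assay and form colonies equally well.

My first concern is the Triton step. Losing a lipoprotein can weaken the envelope, and a detergent-sensitive mutant would look poorly adherent, with complementation rescuing the artefact just as it would a real defect. To explain the whole result, though, 15 minutes in Triton would have to leave the mutant with only a fifth of the wild type's survival. I would expect an envelope defect that large to show up as reduced tolerance of bile, which is itself a detergent challenge. Bile and Triton aren't identical, but taking the stated match as given, fivefold selective killing seems unlikely. Any killing shared by the strains cancels in the ratio.

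I also have to consider that, without gentamicin to distinguish them, the counts include internalised bacteria as well as those on the surface. For an invasion defect alone to produce this result, at least 80% of the recovered wild type would have to be intracellular. In this kind of three-hour C. jejuni assay, internalised bacteria are normally a small minority, so they should barely move the figure. Matched growth and motility remove the other obvious reasons for fewer bacteria reaching the monolayer.

I would report the mutant's adhesion as 20% of wild type, which is a fivefold or 80% reduction, with the complement restored to 100%. Alongside that, I would give the underlying recoveries of 0.2% and 1% of the inoculum.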